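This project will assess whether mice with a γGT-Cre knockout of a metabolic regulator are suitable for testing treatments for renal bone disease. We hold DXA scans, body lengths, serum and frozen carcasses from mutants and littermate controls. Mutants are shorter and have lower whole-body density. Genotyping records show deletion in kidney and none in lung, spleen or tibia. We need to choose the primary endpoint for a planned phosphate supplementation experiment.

Whole-body DXA values arise from dividing mineral content by projected bone area, with the vertebrae contributing to both. Body length largely reflects the vertebral column. Wedging or fusion can therefore shorten a mouse and move its apparent density up or down, and supplementation would not be expected to undo such defects. Our negative tibia leaves this possibility open, since γGT-Cre can delete in the spine without detectable deletion in limb bones, which have a different embryonic origin.

**Primary check.** Before selecting an endpoint, we will assay excision in lumbosacral vertebrae, spinal cord and tail vertebrae, separated where feasible. Kidney cortex, tibia, intestine and endocrine organs will run alongside them. We will use several carcasses, including any with deformities. Muscle will serve as the germline screen, because tail DNA could carry regional deletion.

**Morphology.** All spines will be radiographed regardless of outward appearance, and tails in new litters will be scored from birth. For each genotype, we will report the number malformed divided by the number examined. Congenital, focal lesions will be read as suggesting a developmental cause.

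**Endpoint rule.** Limb, spinal and whole-body measurements will be analyzed separately. If spinal excision is found, length and whole-body density will be flagged as potentially confounded. We will then prefer an excision-negative limb bone, provided it shows a deficit supported by serum minerals and hormones. If spine samples fail, we will list the tissues assayed and leave axial deletion unresolved.

**Confirmation.** We will map any spinal activity in reporter embryos and adults and check the labeled cells for target gene expression. An adult-induced proximal tubule knockout will test attribution. Loss of the skeletal defect at similar renal impairment would favor an extrarenal or developmental source.

**Limits.** Support for this concern comes from a single floxed gene, with the recombined cells unidentified. We will assume no malformation rate and will allow for both renal and local effects.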